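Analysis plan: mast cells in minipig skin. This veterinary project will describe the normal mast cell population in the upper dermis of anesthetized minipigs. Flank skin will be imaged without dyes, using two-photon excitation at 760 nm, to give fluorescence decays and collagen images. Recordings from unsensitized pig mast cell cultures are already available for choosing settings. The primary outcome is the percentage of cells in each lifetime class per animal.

The only brightness reference here comes from cultures, whose order may not hold in tissue. In living human dermis it reverses, leaving long-lifetime cells with a little over a third of the signal of short-lifetime cells. That evidence comes from one instrument and may not apply to pigs, so we will calibrate in the living animal.

A pilot will use generous exposures and include faint, granular cells in collagen gaps, because choosing conspicuous spots could exclude a whole class. We will fit two exponentials, calculate τm = (a1τ1 + a2τ2)/(a1 + a2) from their amplitudes and lifetimes, and draw class boundaries from our own distribution.

Binned counts will be compared at equal depth and equal, safe power. The dimmer class will determine both the detection threshold and the exposure, calculated as pilot time × required photons / pilot photons. Scheduling will provisionally allow triple the time that bright cells need.

Selected fields will be repeated with longer exposure and a lower threshold. A rising long-lifetime percentage will prompt revised settings. Classes will not be reported as activation states.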